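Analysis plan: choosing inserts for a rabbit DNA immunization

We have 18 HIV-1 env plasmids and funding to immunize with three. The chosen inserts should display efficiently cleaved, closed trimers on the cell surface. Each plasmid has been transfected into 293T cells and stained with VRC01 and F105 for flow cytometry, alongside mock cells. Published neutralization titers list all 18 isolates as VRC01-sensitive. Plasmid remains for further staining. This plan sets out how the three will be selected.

The natural first move is to rank by VRC01/F105 and take the top three. That could discard our best inserts. Shielding of the CD4 binding site, notably by the 197 glycan, can leave both antibodies near background on an abundant, well-cleaved Env, even one that VRC01 neutralizes. We will therefore measure expression elsewhere on the protein and judge each antibody against that.

1. Stain with both 2G12 and PGT121 for expression. They are largely insensitive to cleavage, but an isolate may lack either epitope.
2. Titrate cleavage-dependent PGT151 and PGT145, and non-neutralizing F105, b6 and 39F. VRC01 will only describe epitope access.
3. For each antibody, calculate (antibody fluorescence − its mock)/(marker fluorescence − its mock). Take cutoffs from known cleaved and uncleaved controls normalized to the same marker.
4. Retain inserts with strong PGT151 and weak non-neutralizing binding, regardless of VRC01. Exclude strong non-neutralizing binders as uncleaved or open. Mark expressed inserts that bind neither as unresolved. PGT145 binding is supportive, but its absence does not exclude an insert.
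5. Compare retained and unresolved inserts with their own cleavage-defective mutants. Expression should hold steady while non-neutralizing binding rises, possibly only about twofold.
6. Immunoprecipitate plasma membrane Env with a cleavage-independent antibody that binds the isolate. Require gp120 with little gp160, beside an uncleaved control.

We will select the three from the confirmed inserts. If one stains poorly with VRC01 and carries the 197 glycan, we will try N197D to restore binding, checking that quaternary antibody binding persists and 17b binding stays low.

The evidence for this approach is limited to related clade B Envs, so the blots will be our check. We do not know how often the ratio misleads, and passing this screen does not establish that an insert will immunize better.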